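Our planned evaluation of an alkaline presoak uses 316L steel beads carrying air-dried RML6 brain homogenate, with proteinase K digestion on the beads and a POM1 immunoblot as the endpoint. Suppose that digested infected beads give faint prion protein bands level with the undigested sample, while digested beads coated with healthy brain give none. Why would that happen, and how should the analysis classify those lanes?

Resistant prion protein dried onto these beads survives digestion without the usual 6–8 kDa drop. The reason is unsettled: steel might shield the cleavage sites, or drying might create deposits that the enzyme barely enters. Demanding a smaller core would dismiss real contamination.

Uninfected beads will undergo identical drying, washing, presoaking and digestion. We will repeat a run with adjusted digestion if they retain bands, or if undried infected homogenate digested in suspension fails to shift. Otherwise, signal persisting on infected beads will be classified as resistant protein at either position.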